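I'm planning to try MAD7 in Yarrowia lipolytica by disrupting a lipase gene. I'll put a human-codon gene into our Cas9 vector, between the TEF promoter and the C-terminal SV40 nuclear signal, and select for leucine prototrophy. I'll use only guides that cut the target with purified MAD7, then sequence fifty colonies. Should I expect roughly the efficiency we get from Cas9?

Most people would first worry about guides that cannot direct cutting, but your test with purified enzyme covers that.

What a tube lacks is a boundary between the enzyme and its substrate. In cells, you are counting on a targeting sequence proven with a different protein. Its performance depends on what it is attached to and on the host's transport machinery, and a protein stranded in the wrong compartment looks inactive. Immunologists see this with CALHM6, a channel that can be abundant in macrophages yet seem silent, probably because it stays indoors until activation sends it to the surface.

Your boundary is the nuclear envelope. If MAD7 crosses poorly, you will get far fewer mutants than with Cas9 and might decide that it is useless in Yarrowia.

I can't give you a percentage, but there is reason to check. In Komagataella phaffii, the SV40 signal that suits Cas9 gives just a few percent disruption with MAD7, whereas that yeast's Set7 signal gives something like 60%. The explanation could be better import or, conversely, avoiding a toxic excess in the nucleus, and the ranking may differ in your host.

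Make SV40 and Set7 versions, each with one C-terminal copy, of two or three coding sequences. Score your fifty colonies for each with the same guide. Keep human-codon genes in the set and count transformants, because in K. phaffii host recoding can cost both editing and colonies.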